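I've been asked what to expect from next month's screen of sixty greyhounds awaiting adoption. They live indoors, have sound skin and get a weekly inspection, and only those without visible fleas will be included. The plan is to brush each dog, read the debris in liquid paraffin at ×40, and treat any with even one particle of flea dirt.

I can't predict the true number, but I notice that we'd be hunting for very scarce objects against a messy background. Those tend to be under-reported, probably because an isolated fragment doesn't catch the eye as a spreading stain does.

So I expect few positive slides, and too few. In dogs, microscopy can miss nearly half of what it and wet paper detect together, though that is relative yield and not true sensitivity. We could send lightly affected greyhounds home untreated.

I'll ask for paper to be included, since its advantage lies mostly in these faint cases. I'll split each dry sample, put half on white blotting paper with three drops of water, and scan the other half in oil. After ten minutes' drying I'll knock off the debris and look for red halos. A positive on either will earn the dog treatment.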